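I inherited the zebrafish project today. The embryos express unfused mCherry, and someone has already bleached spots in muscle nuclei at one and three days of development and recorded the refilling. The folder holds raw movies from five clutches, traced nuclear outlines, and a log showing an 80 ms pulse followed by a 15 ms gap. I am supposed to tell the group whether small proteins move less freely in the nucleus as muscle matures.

My first impulse is to get one diffusion coefficient, D, per age from a formula. But suppose a few percent of the mCherry is sluggish in older nuclei. It would sit in the beam, bleach heavily and drag D down, and I would wrongly announce that everything had slowed. Labs differ over whether free fluorescent proteins have such a pool, so I have to check these fish.

First, I need a simulation inside each traced outline, with nothing crossing the boundary. Each pool follows ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, beginning evenly spread at 1 − f for fast molecules and f for slow ones.

Next, I will run the 80 ms pulse and 15 ms gap, adjusting the bleach rate k until the first frame matches. Treating the pulse as instantaneous would also depress D. Nor can I simply start from that frame, since it does not show how each pool was depleted.

I will add the pools over the measured region and scale them like the data, including imaging losses only if I leave the movies uncorrected.

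Then come least-squares fits for each age, through the whole tail. I will hold f at zero first, then release it and both coefficients, starting around f = 0.05, 50 µm²/s and 1 µm²/s and varying those guesses.

The deciding evidence is the residuals averaged across nuclei, especially in the earliest frames. The second pool stays only if it eliminates a repeatable discrepancy. If its coefficient wanders, I will share it across nuclei and see whether fixing it at 0.5 or 1 µm²/s changes my answer.

I will compare fast D and the whole-nucleus, pre-bleach f separately, bootstrapping clutches for intervals. If I can get fluorescence correlation measurements, a bleaching estimate two to three times lower would make me doubt my model. Even a well-fitting slow pool is only a description, because photophysics or anomalous diffusion could mimic it.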